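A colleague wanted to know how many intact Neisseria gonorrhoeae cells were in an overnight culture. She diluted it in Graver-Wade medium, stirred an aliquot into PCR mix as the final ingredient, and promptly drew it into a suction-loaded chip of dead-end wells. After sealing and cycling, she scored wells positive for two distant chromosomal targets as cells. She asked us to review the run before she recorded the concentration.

The count may be low because PCR reagents can lyse gonococci, letting their DNA scatter among wells. Adding cells last only shortens that exposure. She should repeat the run by partly filling the wells with cells in medium alone, then drawing in PCR mix concentrated enough to finish at 1x, and immediately sealing with oil. Any cell that bursts then leaves both targets in its own well. How much this improves on very fast premixing is not established, so she should compare both loading orders with plate counts.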